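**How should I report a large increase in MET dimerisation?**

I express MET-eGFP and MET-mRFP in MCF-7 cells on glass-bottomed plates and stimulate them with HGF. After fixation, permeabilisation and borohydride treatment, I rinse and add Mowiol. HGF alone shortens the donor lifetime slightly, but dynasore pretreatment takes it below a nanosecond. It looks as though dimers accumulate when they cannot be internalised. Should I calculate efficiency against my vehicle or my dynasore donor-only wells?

**Best answer**

Neither is safe yet, because you may be measuring dynasore's own fluorescence. It emits in green and red, can persist through all your processing, and can permeate the Mowiol. Its sub-nanosecond decay looks like enormous FRET.

Your measured lifetime is approximately (1 − f)τcell + fτdrug, with f the fraction of photons from the drug. Because f changes with expression and donor quenching, treated donor-only wells can expose the problem but cannot reliably remove it. A two-component fit may simply label the drug as dimers.

1. **Run blanks first.** Prepare wells without cells, with untransfected cells and with donor alone, each with dynasore or vehicle. Match the processing, mounting, imaging delay and settings in both channels.
2. **View the raw intensities.** Turn off masks and background subtraction. Haze between cells is a warning, as is a reduced donor-only lifetime.
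3. **Estimate the bias.** Obtain f from the extra counts in treated untransfected cells divided by total counts in expressing cells. The predicted shift must be well under your expected biological change.
4. **Replace the drug if it fails.** Try knockdown, dominant-negative dynamin or an inhibitor that passes these blanks. Trust extra washes or a fitted background decay only if they restore the vehicle donor-only lifetime. If dynasore dominates, call FRET unmeasurable.
5. **Reference each row separately.** Baselines can vary, so use E = 1 − τDA/τD with that row's lifetimes with and without acceptor.
6. **Cross-check with polarised donor excitation.** In the acceptor channel, calculate anisotropy as r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), using the parallel and perpendicular intensities and the detection correction G. FRET reduces both r and lifetime. A rise in r points to immobilised dye. Read only the direction, without converting it to efficiency.
7. **Verify that MET stays at the surface.** Vesicles can still form under dynasore.

The evidence for this interference is slim and comes from fixed cells, and the remedies are unproven, so check them against your own blanks.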